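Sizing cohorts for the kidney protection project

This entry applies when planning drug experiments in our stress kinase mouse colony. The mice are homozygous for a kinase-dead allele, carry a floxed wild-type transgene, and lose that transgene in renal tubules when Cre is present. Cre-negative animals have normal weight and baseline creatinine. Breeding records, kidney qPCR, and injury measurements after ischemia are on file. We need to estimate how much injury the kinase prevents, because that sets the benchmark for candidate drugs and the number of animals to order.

1. Base the benchmark on Cre-negative heterozygous littermates carrying the transgene. They have an endogenous wild-type allele. Rescued homozygotes can look healthy yet be partly deficient during ischemia, which would shrink the apparent protection and distort both the drug benchmark and the cohort size.

2. Measure total kinase protein in kidney relative to mice without the transgene, since mRNA can greatly exaggerate supply. For fold change R, the wild-type share in homozygotes is roughly (R − 1)/R. Treat this only as a warning sign, because it assumes unchanged mutant protein.

3. Pilot heterozygous and homozygous carriers, each with and without Cre, for the entire planned duration. Follow substrate phosphorylation, creatinine, tubular death, and survival, with frequent checks and humane endpoints. Incomplete rescue may merely postpone injury.

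4. Set sampling before the most vulnerable genotype deteriorates, or pilot milder ischemia. Otherwise, only survivors enter the estimate.

5. Calculate the effect size from deleted homozygotes versus the heterozygous controls. Reuse archived homozygous controls only if that genotype matches heterozygotes in signaling, injury, and survival, since no protein threshold is known to guarantee protection.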